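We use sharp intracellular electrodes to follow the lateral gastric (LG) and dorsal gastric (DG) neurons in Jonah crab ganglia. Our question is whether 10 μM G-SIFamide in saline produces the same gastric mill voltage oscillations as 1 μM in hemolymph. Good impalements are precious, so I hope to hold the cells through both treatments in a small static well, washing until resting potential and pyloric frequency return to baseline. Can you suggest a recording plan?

Budget a separate ganglion for every treatment, however stable your electrodes are. Either solution leaves the circuit resistant to another gastric mill activation for hours. Small oscillations during the second application could thus be mistaken for a difference between solutions. Baseline voltage does not demonstrate recovery, and pyloric activity continues to respond to the peptide in a desensitized preparation.

Draw lots to assign treatments, and obtain your impalements before adding peptide. Record 15 minutes in the assigned vehicle, followed by 15 with peptide. Handle all wells alike, because standing solution can warm by a few degrees. If you lose a cell, do not reapply and count the repeat.

Add a channel for the inferior cardiac neuron. Its bursts of at least one second, accompanied by pyloric interruptions and coordinated gastric firing, identify this rhythm. DG timing is too variable for LG/DG alternation to do so. Summarize rhythm occurrence and oscillation amplitude per ganglion, then make unpaired comparisons.

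Little is known about intermediate doses or continuous superfusion. Before pairing treatments under those conditions, verify in a pilot that your strongest treatment reproduces its gastric mill response after washing.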